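When does a response to calcium show regulation by calcium? In low-salt buffer, a transporter rebuilt into negatively charged vesicles can stop without calcium and restart with it, even after its calcium sensor is removed. Magnesium works too, probably because the membrane needs divalent ions. An added substance changes the general chemical conditions, and unless the control shares that change, the result looks specific.

The following case concerns ageing.

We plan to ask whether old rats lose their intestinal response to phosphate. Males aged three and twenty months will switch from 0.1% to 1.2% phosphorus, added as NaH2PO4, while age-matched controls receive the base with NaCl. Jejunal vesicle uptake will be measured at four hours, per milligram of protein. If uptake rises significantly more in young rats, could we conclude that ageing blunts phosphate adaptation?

Just as calcium changes the supply of divalent ions, dihydrogen phosphate changes the supply of acid, and NaCl provides no equivalent. Acidic high-phosphate diets can raise intestinal uptake, whereas pH-matched diets have not reproduced the rise. The young rats' response might therefore belong to the formulation, and the old rats would be declared deficient in an adaptation that was never demonstrated. Acidity has not been proved responsible, and other laboratories' results are mixed, so this needs a direct check.

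Keep pH constant, as one would keep magnesium constant for the vesicles. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, and adjust this diet and the base to pH 7.2 in identically prepared slurries. Feed base, blended and acidic diets at both ages, with cations balanced, and record the phosphorus eaten. Claim altered phosphate adaptation only if the age difference persists with matched diets. Until then, report an age-dependent response to the NaH2PO4 diet.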